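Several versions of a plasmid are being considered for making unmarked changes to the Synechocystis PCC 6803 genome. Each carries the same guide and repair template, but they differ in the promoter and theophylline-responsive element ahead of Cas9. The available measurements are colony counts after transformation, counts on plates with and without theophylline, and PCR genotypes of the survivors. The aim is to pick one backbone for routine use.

An edited colony must pass two stages. First, the transformant must survive uninduced Cas9, which requires low leak. Second, induced Cas9 must eliminate the wild-type allele from roughly twenty chromosome copies, which requires ample expression. Weakening the promoter lowers both levels, so the plasmid giving the most transformants may barely edit.

It follows that the promoter should be strong and the switch tight. Assemble Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9. PconII designs tend to fail the second stage, while riboswitch C gives low output without being tight.

The counts test each stage. Uninduced transformants should be plentiful relative to a control lacking Cas9 expression, and 0.25 mM theophylline should kill heavily. Since only edited survivors are useful, rank designs as follows.

Yield = (colonies with inducer ÷ colonies without, corrected for dilution) × (edited survivors ÷ survivors screened).

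Finally, RSF1010 vectors persist without selection, so include PnrsB driving LVA-tagged MazF and cure on nickel. Support for this design is limited, so compare yields at your own locus, and repeat the comparison in other hosts.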